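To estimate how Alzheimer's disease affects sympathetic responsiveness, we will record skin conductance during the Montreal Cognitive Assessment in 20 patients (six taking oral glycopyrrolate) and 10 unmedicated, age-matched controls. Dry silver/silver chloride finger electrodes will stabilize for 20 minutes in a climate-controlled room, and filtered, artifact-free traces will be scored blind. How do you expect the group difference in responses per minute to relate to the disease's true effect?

If I imagine this study giving the wrong answer despite a steady room, settled electrodes and blind scoring, I have to look upstream of the recording. Skin conductance reports sympathetic activity only if the sweat glands answer their nerves, and those nerves release acetylcholine onto muscarinic receptors. Glycopyrrolate blocks these receptors well enough to be used to treat excessive sweating. A patient taking it could have normal sympathetic bursts yet produce responses too small to count, and that quiet trace would pass every artifact check.

How much could that matter? Six of the 20 patients take it, and none of the controls do. As a rough illustration, if it halves their countable responses, the patient mean falls by 15%, and if it abolishes them, the mean falls by 30%. Oral absorption varies, but substantial suppression is likely at therapeutic doses, and that loss could rival the disease effect itself.

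I also wonder about cholinesterase inhibitors, which are common in Alzheimer's disease and could enhance sweating by prolonging acetylcholine's action. None are listed here, so I would check the medication records. They would mainly amplify responses to existing nerve bursts, probably changing the count less than receptor blockade does, and I would not rely on them to cancel it.

I therefore expect the patients' response rate to be biased downward. This would exaggerate a true reduction, create an apparent deficit where there is none, or mask or reverse a true increase. I would make the primary comparison between the 14 patients not taking glycopyrrolate and the 10 controls, after checking for other anticholinergics, and report the six separately. Including them properly would require a prescriber-approved washout, with a deep-breath response to confirm that their glands are working.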